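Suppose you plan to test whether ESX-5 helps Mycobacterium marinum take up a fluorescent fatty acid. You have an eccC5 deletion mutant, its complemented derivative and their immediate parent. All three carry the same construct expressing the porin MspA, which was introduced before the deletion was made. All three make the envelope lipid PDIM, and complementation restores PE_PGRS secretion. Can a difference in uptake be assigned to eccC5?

Yes, provided that complementation reverses it. An ESX-5 core mutant needs extra scrutiny when its survival is unexpected. In M. tuberculosis, such mutants can make PDIM and still have a background defect, seen as hypersensitivity to ampicillin plus clavulanic acid that persists after complementation.

Here survival is already explained. MspA permeabilizes the M. marinum envelope and permits otherwise lethal ESX-5 deletions, and the parent carries it too. Ordinary complementation reasoning holds in this matched background. Measure all three strains together, using the MspA parent as the reference, and credit eccC5 with whatever complementation reverses.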